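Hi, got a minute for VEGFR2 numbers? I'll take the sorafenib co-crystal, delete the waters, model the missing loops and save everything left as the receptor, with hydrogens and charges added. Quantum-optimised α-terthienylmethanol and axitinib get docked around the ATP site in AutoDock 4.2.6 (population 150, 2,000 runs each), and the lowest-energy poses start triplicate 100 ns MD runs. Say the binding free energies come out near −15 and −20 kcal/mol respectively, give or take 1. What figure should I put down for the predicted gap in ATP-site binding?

Suppose I wrote down 5 kcal/mol and it proved wrong, even though the docking converged and the triplicates agreed. I would look for something every run shared, which takes me back to the receptor file. I start with the sorafenib co-crystal, delete waters, build loops and save everything left. Nothing in that sequence removes sorafenib, so as written it becomes part of the receptor.

That is a large problem. Sorafenib binds the hinge and extends past the gatekeeper into the DFG-out back pocket, covering much of the space axitinib needs. AutoDock will treat its atoms as a rigid obstacle, so both ligands will be pushed to the pocket entrance or nearby surface, possibly packing against sorafenib itself. Those poses can cluster well and give reproducible energies. If sorafenib carries into the MD, the site stays blocked. If it is dropped during topology building, the ligands still start in the wrong place, and I wouldn't count on 100 ns to bring them into the proper pose. Some preparation tools strip ligands, but I can't assume that happened here.

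I also wonder about ordinary search or scoring errors. With 2,000 runs on fairly small ligands, undersampling is unlikely, and misranking is a lesser concern that redocking can check. No amount of searching can find a pose in occupied space.

So I wouldn't put down any figure for ATP-site binding yet. The subtraction gives 5 kcal/mol in favour of axitinib, give or take about 1.4, but this protocol would be comparing binding outside a blocked pocket. I'd check the receptor PDBQT for sorafenib (usually residue BAX), remove it and any crystallisation additives, and regenerate the charges and grids. Then I'd confirm that sorafenib redocks within about 2 Å of its crystal pose and that axitinib makes its hinge contacts with Glu917 and Cys919, before repeating the docking and MD to get the gap.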